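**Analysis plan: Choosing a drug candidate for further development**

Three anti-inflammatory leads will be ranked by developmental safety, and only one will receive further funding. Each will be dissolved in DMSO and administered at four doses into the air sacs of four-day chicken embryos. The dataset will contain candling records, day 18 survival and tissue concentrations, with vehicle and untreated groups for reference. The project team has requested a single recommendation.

Every egg will be sealed and placed horizontally seconds after injection, before the next is handled, and will remain horizontal throughout incubation. Dosing whole trays would leave eggs standing, which reportedly kills some embryos even when the wait is only minutes, perhaps through contact with concentrated solvent. A safe lead could then rank last merely because its eggs waited longest. We will log delays after laying each egg down and repeat the ranking without delayed eggs. Support for this precaution is anecdotal, so we will compare vehicle and untreated survival before recommending any lead.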